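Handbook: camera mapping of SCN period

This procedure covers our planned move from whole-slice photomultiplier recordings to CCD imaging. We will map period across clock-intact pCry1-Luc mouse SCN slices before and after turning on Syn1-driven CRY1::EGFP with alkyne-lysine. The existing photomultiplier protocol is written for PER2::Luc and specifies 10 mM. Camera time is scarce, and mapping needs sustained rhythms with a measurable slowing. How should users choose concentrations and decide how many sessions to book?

1. Add 1 mM to the protocol. It has no period effect in PER2::Luc but slows pCry1-Luc by roughly an hour. Copying 10 mM alone would miss it and commit you to a dose at which some pCry1-Luc rhythms fade too far to measure.
2. Before booking, record both lines in parallel on the photomultipliers at vehicle, 1 mM and 10 mM. Use one virus batch, so that batch cannot account for a difference.
3. Prepare reserve slices for 10 mM to cover damping. Those that stay rhythmic should lengthen by one and a half to two hours in pCry1-Luc, compared with slightly over one in PER2::Luc.
4. Log each slice's period change and its EGFP intensity at a standard time after induction, because intensity goes on rising for days.
5. Compare the lines to decide what transfers. Keep separate calibrations if they differ at equal intensity, and adjust doses by expression if only matching intensity reconciles them. Use no correction if a sufficiently precise pilot shows agreement dose for dose.
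6. Book sessions from the pCry1-Luc response and its variability, allowing enough slices at 1 mM to detect a shift somewhat below an hour.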